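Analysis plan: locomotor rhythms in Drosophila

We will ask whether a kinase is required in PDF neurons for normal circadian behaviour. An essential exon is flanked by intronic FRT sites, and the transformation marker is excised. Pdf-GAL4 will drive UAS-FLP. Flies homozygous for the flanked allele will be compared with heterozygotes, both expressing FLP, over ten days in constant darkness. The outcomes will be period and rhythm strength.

Only the experimental flies lack an unmodified copy of the gene, so any damage from the engineering would look like an effect of excision in PDF neurons. In mice, a cassette-free Lhx5 allele with intronic loxP sites produces null-like brain defects with no recombinase, while its RNA remains detectable. That does not show that FRT alleles do the same, but it justifies a control.

We will therefore record homozygous siblings lacking FLP, together with background-matched wild-type flies, in the same monitor runs. Brains from every group will be stained for the kinase at the same circadian time. Transcript measurements will not substitute for staining.

The first contrast will be FLP-free homozygotes against wild type. If they differ, we will test by PCR for an inherited excised allele. In its absence, we will report the flanked allele as impaired and assign to FLP only the additional defect.

We will claim a requirement in PDF neurons if FLP-free homozygotes have normal protein and rhythms and only FLP-expressing homozygotes are abnormal. If both homozygous groups are equally abnormal, we will make no anatomical claim.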